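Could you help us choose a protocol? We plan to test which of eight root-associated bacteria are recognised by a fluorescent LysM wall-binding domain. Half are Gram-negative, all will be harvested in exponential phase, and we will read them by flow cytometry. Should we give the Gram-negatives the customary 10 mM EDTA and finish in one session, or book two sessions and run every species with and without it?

Under the shorter plan, half your panel is measured only after its exterior has been damaged. Treatments that breach or release cells tend to take exposed molecules with them, so the cells seem to have less than they really did. Immunologists see this when lengthy, warm digestion to detach macrophages reduces staining of the surface protein CD11b, probably by cleaving it.

In your case, EDTA releases lipopolysaccharide. Should your domain recognise anything in that layer, you could lose the signal and wrongly exclude the species. Because LysM domains are expected to bind peptidoglycan, you would have little reason to think of an outer ligand.

I can't say that your domain behaves this way. But another kind of wall binder, an S-layer homology domain, can label intact E. coli despite the lack of its usual ligand, and EDTA abolishes that labelling, probably by disrupting the surface.

Book both sessions. Divide each culture, expected non-binders included, into untreated and 10 mM EDTA portions, and run each pair together with a tag-only control. Confirm under the microscope that the signal comes from intact cells. A gain with EDTA suggests masked sites, while labelling only without it still puts that species in your binding range.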